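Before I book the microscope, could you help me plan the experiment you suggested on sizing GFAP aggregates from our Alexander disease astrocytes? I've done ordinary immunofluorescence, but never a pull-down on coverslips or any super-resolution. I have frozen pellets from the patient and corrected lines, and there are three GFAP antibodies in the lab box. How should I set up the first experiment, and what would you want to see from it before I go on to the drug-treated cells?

Start with patient versus corrected lysate, and get the pull-down working by ordinary TIRF before trying dSTORM. Use one monoclonal for both capture and detection, biotinylating one portion and labelling another with Alexa Fluor 647. Screen whichever of your three are monoclonal and carrier-free, avoiding epitopes covering the mutation. Normal GFAP dimers, tetramers and filaments repeat the epitope and can give spots too, so the corrected line is your baseline. Choose the antibody that best separates the two lines, even if it isn't the brightest.

Lyse on ice in buffer with 0.5% Triton X-100 and protease inhibitors. Clear at only about 500 g for five minutes, and blot pellet and supernatant to check you haven't discarded the aggregates. If you have, homogenise more thoroughly.

Buy or borrow PEG/biotin-PEG coverslips. Washing between steps, add NeutrAvidin at 0.2 mg/mL for five minutes, 10 nM capture antibody for 15, lysate for an hour and 2 nM detector for 20 minutes. Try 1, 10 and 100 µg/mL total protein, aiming for well-separated spots, with buffer-only and isotype capture controls.

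For dSTORM, ask the facility for help with fresh blinking buffer and drift correction, and collect around 10,000 frames from at least five fields each. Sizes below about 30 nm won't be reliable.

Before using treated cells, I'd want counts roughly tenfold above the buffer and isotype controls, falling with dilution, and a greater share of large particles in the patient line across three independent cultures. That difference should survive matching for total GFAP, since crowding can mimic larger aggregates. If the lines look alike, normal assemblies may be masking the aggregates. A detector against an epitope exposed only by misfolding might help, if you can find one for GFAP, but test it on both lines first.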